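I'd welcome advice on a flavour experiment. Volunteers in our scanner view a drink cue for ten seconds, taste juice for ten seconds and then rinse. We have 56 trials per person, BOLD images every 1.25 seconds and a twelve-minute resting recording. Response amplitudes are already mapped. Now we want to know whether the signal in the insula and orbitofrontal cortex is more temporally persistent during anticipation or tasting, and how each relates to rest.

Most people would string the tasting periods together, estimate a Hurst exponent and set it beside the value for the unbroken run. They would probably find an increase and credit it to the juice. However, assembling short, stimulus-locked BOLD pieces tends to raise the exponent anyway, leaving it near that of rest treated likewise.

Give every condition the same handling. Make an anticipation series and a tasting series, each from 56 eight-volume pieces in trial order. Make a third from 56 shuffled eight-volume pieces of rest.

For detrended fluctuation analysis, subtract each series' mean and take its running sum. Remove a quadratic from every window of s volumes and compute the root-mean-square residual, F(s). The exponent is the slope of log F on log s, over small scales where all three plots are straight.

Contrast the three separately in the insula and orbitofrontal cortex, since pooling regions can conceal real effects. The rise is not guaranteed in strongly engaged areas or with your trial timing, so measure it against your intact runs as a processing check.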